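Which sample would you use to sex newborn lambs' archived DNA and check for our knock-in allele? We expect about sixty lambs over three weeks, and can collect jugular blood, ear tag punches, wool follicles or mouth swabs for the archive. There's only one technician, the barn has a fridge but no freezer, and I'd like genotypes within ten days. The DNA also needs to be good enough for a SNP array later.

I'd use ear tag punches. They combine sampling and identification in one job, keep without a freezer and give enough good DNA for both PCR and an array. They also largely avoid the problem with blood, which is that twins occasionally share a placental circulation and carry each other's blood cells, giving a false sex or knock-in result.

1. Order about 75 sampling tags or tubes containing preservative, and confirm that your array provider accepts that system.
2. Punch a clean, dry ear in the first day or two, avoiding the veins. Check that the tissue is in the tube before releasing the lamb, and record its dam, littermates and visible sex.
3. Keep the tubes in the barn fridge and take them to the lab weekly. Three batches of about twenty are manageable for one person, and testing within two days keeps you inside your deadline.
4. Digest half of each punch overnight with proteinase K at 56°C, purify on a column and elute in 50 to 100 µl. Keep the other half as a backup, and avoid crude lysates, which store poorly.
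5. Sex with an SRY PCR plus an internal control, or with amelogenin. Test the knock-in with a junction PCR and a wild-type allele PCR to get zygosity. Include ram, ewe, carrier and water controls. If these are edited founders, sequence both junctions and allow for mosaicism.
6. Measure the DNA by fluorescence and freeze separate working and archive aliquots, at minus 20°C or colder. Array providers commonly want around 50 ng/µl in 10 to 20 µl.

Wool follicles are the best fallback for a repeat without another punch, though yields are lower. EDTA blood gives plenty of excellent DNA and suits known singletons. I'd skip swabs, which can pick up the ewe's cells from milk.

Run a few adult punches through the whole process before lambing, so that your technician isn't troubleshooting during the busiest week.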